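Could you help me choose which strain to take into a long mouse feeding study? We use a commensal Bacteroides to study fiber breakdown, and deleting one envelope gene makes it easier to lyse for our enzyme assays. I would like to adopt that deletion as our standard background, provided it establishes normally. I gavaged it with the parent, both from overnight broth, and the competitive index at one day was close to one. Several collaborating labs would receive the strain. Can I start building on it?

Hold off until you have dosed it as growing cells. Your collaborators may harvest at other times, and an envelope mutant that is sound at rest can be deformed during growth. The mouse will not necessarily expose this, because cells can encounter bile before they start dividing. An apparently harmless deletion could therefore cost more than tenfold. The precedent is slim, but easy lysis gives you reason to check.

First, record growth curves and compare length, width, and branching in both phases in your gavage culture medium.

Next comes the deciding experiment. Give one group both strains in exponential phase and another both in stationary phase, with equal viable doses and equal oxygen exposure. Plate each mixture. Divide each animal's recovered mutant-to-parent ratio by the ratio it received, and compare the groups on a log scale.

Pass the same mixtures through broth as well, to detect ordinary growth or handling costs.

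If both groups stay near one, proceed, and check longer persistence separately. If only the exponential group drops, keep the parent as your shared background.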